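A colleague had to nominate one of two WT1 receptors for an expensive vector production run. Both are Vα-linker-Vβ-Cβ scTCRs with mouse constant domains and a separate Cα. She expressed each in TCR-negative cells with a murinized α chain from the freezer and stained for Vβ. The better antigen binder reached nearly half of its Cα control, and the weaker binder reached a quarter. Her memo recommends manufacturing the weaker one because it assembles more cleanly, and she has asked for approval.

Signals like these arise when an α chain and an scTCR have only each other to pair with. Nearly any α will then give rescue, and a murinized one exaggerates it. In T cells, β captures α while supplied Cα competes for the scTCR. Adding β alone can lower staining severalfold, so the order should wait for the following work.

1. Make a CDR3α point mutant of each candidate. Verify that, with Cα, it reaches the surface but binds no multimer. Binding restored by intact parental α then identifies Vα replacement, whereas the original can bind simply by borrowing Cα.

2. Gather the parental α, several unrelated human α chains, and a nonparental, full-length β from another Vβ family.

3. Express both versions alone (A), with Cα (B), with α (C), with α and β (D), and with α and Cα, both with and without β (E). Include replicates.

4. Stain for the scTCR's Vβ and with cognate multimer. CD3 cannot reveal mispairing once ordinary receptors form, nor can Vβ once Cα is supplied.

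5. Calculate (D − A)/(B − A) from Vβ fluorescence. Prefer a low value, little restored binding by the mutant under competition, and strong binding by the original in E. This comparison should drive the nomination. The index is unvalidated and has no cutoff, so differences must exceed replicate variation.

6. Confirm in primary T cells, comparing mutant plus parental α with mutant plus Cα, because cell lines can miss residual replacement. Test function with titrated peptide and endogenously processed antigen, since saturating peptide magnifies the effect.

7. If mispairing persists, try a disulfide joining Vα to the linker's C-terminal end before abandoning the candidate. Cα borrowing may continue.

Support for this procedure is limited. Passing does not establish clinical safety, and the conclusions do not extend to CD3ζ fusions.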